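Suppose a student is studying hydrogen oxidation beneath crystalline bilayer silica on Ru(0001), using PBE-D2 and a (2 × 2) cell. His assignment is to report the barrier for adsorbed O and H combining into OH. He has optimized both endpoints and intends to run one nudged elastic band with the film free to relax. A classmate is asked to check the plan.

What would a hasty review get wrong?

It would attach an uncertainty of roughly 0.7 eV to this barrier merely because the reaction occurs under silica. That shift belongs to the next step, OH + H, whose transition state is distorted when the film is pinned laterally.

When does a single film treatment fall short?

It falls short when the answer may depend on steps that respond to pinning. In this system, those include water formation, water escape and hydrogen entry. Someone predicting overall kinetics should calculate them with the film relaxed and with its atoms' x and y fixed, and then solve the kinetic model with each set to see whether the observable changes.

Does this assignment need that comparison?

No. The student wants only the OH formation barrier, and pinning is known to barely affect that step with this very film, metal, functional and cell. A second band would roughly double his work for little information. The classmate should approve the single relaxed calculation, and the student should report its barrier with the settings used.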